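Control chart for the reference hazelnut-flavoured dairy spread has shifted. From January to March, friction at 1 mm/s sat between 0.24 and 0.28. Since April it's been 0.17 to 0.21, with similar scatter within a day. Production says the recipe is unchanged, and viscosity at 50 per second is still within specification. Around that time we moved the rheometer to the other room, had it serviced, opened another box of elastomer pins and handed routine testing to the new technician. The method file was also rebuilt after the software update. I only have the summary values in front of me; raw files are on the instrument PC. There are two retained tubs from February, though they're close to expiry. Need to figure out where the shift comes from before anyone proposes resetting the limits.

My best bets are the new box of pins and the rebuilt method. A change in elastomer stiffness or surface finish would give a step with unchanged scatter. So could an added run-in or a switch to reporting later sweeps, since sliding may break a spread's emulsion and leave a fat film that lowers friction. Next come other settings (load, radius or averaging window), the technician's loading and cleaning, and force calibration or temperature after the move and service. The spread itself is least likely, though normal viscosity doesn't clear it.

First I'll pull March and April raw files, compare settings, torque and normal force, and match the step to the date of each change. I'll also check which sweeps are reported and whether each replicate gets a fresh aliquot. If April's first sweeps on fresh spread still read around 0.26 and only later ones fall, I'll restore the old sequence and averaging. If the raw signals and geometry agree but friction doesn't, the calculation needs correcting.

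Then I'll run one February tub against current spread this week, in triplicate on fresh aliquots with sweeps kept separate, using old and new pins if any old ones survive. If friction follows the pins, I'll ask the supplier what changed. If February reads around 0.26 on new pins while current spread stays low, I'll ask production about ingredient lots and homogenisation. If both read low, the measurement is the likely source, although ageing could blur that. The second tub stays sealed and chilled for confirmation.

If it's still unresolved, I'll have the previous operator run alongside the technician, check normal force with a known weight, and measure the cell temperature.

The limits stay until I can reproduce the shift. From now on, each pin lot gets overlapped with the last using a stable reference oil.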